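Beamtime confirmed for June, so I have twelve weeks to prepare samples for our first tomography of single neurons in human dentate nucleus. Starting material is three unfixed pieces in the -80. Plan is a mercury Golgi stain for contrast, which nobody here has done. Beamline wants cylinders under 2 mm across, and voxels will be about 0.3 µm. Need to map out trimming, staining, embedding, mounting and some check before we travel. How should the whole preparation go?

Stain ice-cold, because thawed, unfixed brain digests itself when warm, losing neurons and spines. Distal dendrites may fill less, so pilot one piece now, with a room-temperature slab for comparison and fresh rodent cerebellum as a control.

- Weeks 1 to 5: Thaw just enough to cut 3 mm slabs. Immerse in chilled Golgi-Cox (1% each mercuric chloride, potassium dichromate and potassium chromate). Keep dark in ice water for 30 days, refreshing after a day, then weekly. Use a hood and collect mercury waste. Develop test sections in ammonia and look for continuous dendrites.
- Weeks 6 to 11: Stain the second piece the better way, punch 1.5 mm cores along the grey ribbon, develop, dehydrate and embed in epoxy or paraffin.
- Week 12: Glue bubble-free cores to beamline pins and select by laboratory micro-CT. Confirm the field of view, probably under 1 mm, and declare the mercury.

If impregnation fails, source never-frozen dentate, or formalin-fix and paraffin-embed the reserved piece for phase contrast, which shows somata but few dendrites.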